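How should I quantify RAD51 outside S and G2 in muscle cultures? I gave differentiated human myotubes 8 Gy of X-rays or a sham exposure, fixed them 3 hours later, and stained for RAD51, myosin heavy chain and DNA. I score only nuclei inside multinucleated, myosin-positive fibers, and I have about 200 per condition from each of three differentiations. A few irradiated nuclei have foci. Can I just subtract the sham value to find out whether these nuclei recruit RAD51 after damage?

**Best answer:** Yes, that comparison suits your material.

It would be risky in a growing culture. There, a cell irradiated in G2 or mitosis can divide before fixation, leaving two daughters that look like G1 responders although their damage came from an earlier phase. People control for that with a parallel culture held in nocodazole from before irradiation until fixation.

You, however, count only nuclei within fused myotubes. Those nuclei have left the cell cycle and do not pass through mitosis, and your scoring rule leaves out any unfused myoblasts that are still cycling. A mitotic block would have nothing to prevent in the population you measure.

Fix one threshold for calling a nucleus positive and apply it to coded images. For each differentiation, subtract the positive fraction in the sham from that in the irradiated sample, then report the three differences with their mean and spread. A consistent increase supports recruitment in postmitotic nuclei. Avoid calling it completed recombination, since foci cannot tell you that.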